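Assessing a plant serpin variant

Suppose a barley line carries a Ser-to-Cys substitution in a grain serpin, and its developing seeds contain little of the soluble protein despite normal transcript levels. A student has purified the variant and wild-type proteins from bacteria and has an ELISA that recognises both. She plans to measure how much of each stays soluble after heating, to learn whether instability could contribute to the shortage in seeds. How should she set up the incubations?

The incubations should be run in two media, because agreement in dilute buffer applies only to that buffer. A yeast-expressed human serpin variant, Arg378Cys C1-inhibitor, can match wild type there while being less heat-stable in 30% Ficoll. Crowding may be responsible, although chemical effects of Ficoll are also possible. For a barley serpin this is only a risk, but the seed phenotype makes it worth twice the tubes.

Prepare each protein at 250 μg/ml in phosphate-buffered saline containing 0.1% polyethylene glycol, both with and without 30% Ficoll. Heat aliquots for two hours over a range of temperatures, holding a portion of each mixture at 4 °C. Ficoll slows sedimentation and may disturb the ELISA, so try bringing all tubes to one Ficoll concentration afterwards. Centrifuge at 10,000 × g for 20 minutes, then divide each supernatant reading by that of its cold control.

A gap seen only in Ficoll needs confirmation by native PAGE and does not establish what happens in seeds. Retain both media if it holds. If the proteins match throughout, turn to their activity and their fate in plant cells.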